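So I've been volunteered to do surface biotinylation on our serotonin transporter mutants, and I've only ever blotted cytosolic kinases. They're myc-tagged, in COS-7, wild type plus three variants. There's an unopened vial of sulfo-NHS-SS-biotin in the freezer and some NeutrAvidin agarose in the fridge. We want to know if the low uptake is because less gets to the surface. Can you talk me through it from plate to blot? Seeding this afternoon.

You'll label intact cells cold, capture the biotinylated protein and compare surface with total SERT. Today, seed about 200,000 cells per well in six-well plates, ideally polylysine-coated. Include duplicates per construct, empty vector and a wild-type well that gets no biotin. Transfect tomorrow and label 48 hours later, with uptake in parallel.

On ice, wash three times with cold PBS containing 0.1 mM calcium chloride and 1 mM magnesium chloride. Warm the biotin vial before opening, and dissolve at 1 mg/ml in that buffer immediately before use, because it hydrolyses quickly. Add 1 ml per well and rock gently for 30 minutes at 4°C. Quench twice for 10 minutes with cold 100 mM glycine in the same buffer, then rinse.

Lyse in 300 µl RIPA with protease inhibitors for 30 minutes. Leave out any DTT from your kinase recipe, as it cleaves the linker. Spin at 16,000 g for 15 minutes, assay protein and save some input. Rotate 200 µg with 100 µl of washed 50% NeutrAvidin slurry overnight at 4°C, then wash four times with RIPA.

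Elute in 50 µl sample buffer with fresh 100 mM DTT for 45 minutes at room temperature. Don't boil eluates or inputs, because SERT aggregates. Warming to 37°C is often fine, but some very hydrophobic proteins lose signal even then. On the first run, split the wild-type beads and input between the two temperatures, then adopt whichever gives the clearer specific band.

Run half the eluate beside 10 µg input on a 10% gel. Probe for myc, Na/K-ATPase for surface recovery and one of your cytosolic kinases. Kinase in the eluate suggests leaky cells, while myc in the no-biotin eluate means the beads need more washing.

Expect mature SERT around 80 to 100 kDa, enriched in the eluate, and immature protein nearer 60 to 65 kDa. Quantify unsaturated bands from three independent transfections. Low surface with normal total suggests a trafficking defect, especially if the immature band dominates. If both fall together, suspect expression or stability. If uptake falls further than surface signal, transport itself is impaired, and Km and Vmax are the next measurements.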